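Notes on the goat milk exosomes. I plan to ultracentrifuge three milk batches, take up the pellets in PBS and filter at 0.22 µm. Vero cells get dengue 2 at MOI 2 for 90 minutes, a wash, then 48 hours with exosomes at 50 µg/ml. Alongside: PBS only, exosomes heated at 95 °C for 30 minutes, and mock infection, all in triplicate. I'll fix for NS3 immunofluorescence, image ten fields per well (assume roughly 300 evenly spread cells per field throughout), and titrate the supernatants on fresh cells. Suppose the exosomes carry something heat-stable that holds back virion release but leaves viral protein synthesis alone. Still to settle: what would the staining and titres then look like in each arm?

I'll start with how many cells are infected before the exosomes arrive. At MOI 2, Poisson statistics give about 86%, provided the stock titre holds for these cells and this adsorption time. A release block cannot undo those infections, and it can only slow spread to the remaining 14%. Staining therefore has little room to change, even if virus output collapses.

Could the preparation lower the titres simply by killing cells? A tenfold drop would require losing roughly 90% of the producers, and even a twofold drop would require about half. With around 300 cells per field in every arm, that explanation doesn't hold. I also wonder about exosomes carried into the titration, but serial dilution should take them far below 50 µg/ml at the dilutions I would count.

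So I expect the infected PBS wells to have nearly all cells NS3-positive, roughly 260 to 300 per field, and the highest titres. The exosome wells should look much the same, with roughly 260 or somewhat more positive cells and comparable brightness per infected cell, but clearly lower supernatant titres. Heated exosomes should match unheated ones on both readouts, because the active component survives heating. Mock wells should show background staining and no infectious virus. The size of the titre drop depends on the strength of the block, but the signature is preserved NS3 staining with reduced infectious output in both exosome arms.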